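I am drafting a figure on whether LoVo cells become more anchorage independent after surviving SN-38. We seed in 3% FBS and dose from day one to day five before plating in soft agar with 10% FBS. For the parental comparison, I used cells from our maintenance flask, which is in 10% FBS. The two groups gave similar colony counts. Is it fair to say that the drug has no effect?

Add a vehicle control grown in 3% FBS on the survivors' exact schedule, and keep a full-serum parental control beside it. Your present groups differ in both drug exposure and serum history. Five days in low serum can remove most of a line's colony formation, even with 10% in the agar. Your survivors could therefore be far above their own baseline while merely equaling the maintenance cells.

For the repeat, split one suspension into 3% and 10% FBS, and give each SN-38 or vehicle the next day. Do not let just one member of a pair attach or recover in full serum. Harvest all four alike, embed equal viable numbers in triplicate, and score them together.

Divide colonies by viable input, then subtract vehicle from drug within each serum level. An advantage confined to 3% should be described as increased growth under that condition, possibly through preserved or restored capacity. An advantage at both levels justifies a wider claim.

Support for this serum effect is narrow, and LoVo may not show it. If your two vehicle arms agree, later experiments need only the matched pair.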